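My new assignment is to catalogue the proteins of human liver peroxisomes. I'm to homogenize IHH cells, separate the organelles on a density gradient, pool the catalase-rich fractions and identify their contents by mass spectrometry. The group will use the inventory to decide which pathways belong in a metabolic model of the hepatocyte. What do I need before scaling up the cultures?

I need to know that these peroxisomes carry their full cargo. IHH cells can lack PEX7, leaving out PTS2 proteins while catalase enters normally. My inventory could then wrongly exclude α-oxidation and plasmalogen synthesis. With only one stock known to be affected, I can't assume anything about ours.

I'll stain for thiolase and catalase beside HepG2 cells. If both are punctate, we're probably fine, and I'll confirm PTS2 enzymes in a pilot fraction. If thiolase alone is diffuse, I'll isolate the peroxisomes from HepG2 instead.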